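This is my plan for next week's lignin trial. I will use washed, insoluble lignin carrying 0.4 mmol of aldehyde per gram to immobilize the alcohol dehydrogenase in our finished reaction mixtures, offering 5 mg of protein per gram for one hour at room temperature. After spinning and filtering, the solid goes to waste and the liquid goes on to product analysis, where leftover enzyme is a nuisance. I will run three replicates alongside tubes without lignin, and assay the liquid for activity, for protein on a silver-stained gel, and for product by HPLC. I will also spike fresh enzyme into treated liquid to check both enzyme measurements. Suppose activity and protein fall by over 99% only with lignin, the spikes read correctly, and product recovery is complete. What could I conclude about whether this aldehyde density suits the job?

Five milligrams of enzyme, at about 40 kDa per subunit, is roughly 0.125 micromoles of subunits carrying some 3 micromoles of lysine. The same gram of lignin offers 400 micromoles of aldehyde. Even if only a few percent are reachable, I have plenty of attachment points, so a nearly complete capture would be believable.

Could the enzyme merely seem to have gone? Lignin can shed phenolics that inhibit enzymes or interfere with staining, but either effect would show in the spiked liquid. Inactivated enzyme remaining in solution would still appear on the gel. Loss to the tubes or filter, or spontaneous precipitation, would also occur without lignin. Enzyme riding through on fine particles should contribute activity or protein to the filtrate. With both measurements down by over 99 percent, removal is much the simplest reading. The other practical danger is that lignin binds or alters my product, and complete recovery by HPLC answers that.

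What I could not say is that the aldehydes did the capturing. Lignin adsorbs proteins well through hydrophobic and other noncovalent contacts, and 5 mg per gram is a light load that adsorption alone might handle. Lignin with far fewer aldehydes could therefore give the same result. Any imines that do form are reversible, too, so I would have no evidence of permanent attachment.

Does that ambiguity affect my decision? It would if I meant to reuse the solid, where leaching and retained activity matter, or to choose the best aldehyde density. But the solid goes to waste after an hour, and the enzyme only has to stay on it through spinning and filtering. I am measuring exactly that, in the real reaction mixture. A control with blocked aldehydes would cost another preparation, and neither outcome would change what I use.

I will run the trial as planned. Given those results in all three replicates, I could confidently conclude that lignin with this aldehyde density suits the cleanup at this loading, without claiming that the density is necessary or optimal.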